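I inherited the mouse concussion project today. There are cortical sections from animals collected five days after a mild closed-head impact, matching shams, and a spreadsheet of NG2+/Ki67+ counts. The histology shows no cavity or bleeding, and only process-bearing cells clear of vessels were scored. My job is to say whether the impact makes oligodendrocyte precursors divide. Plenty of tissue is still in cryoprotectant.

What else could satisfy those scoring rules? Dividing microglia could, since they can stain for NG2 while staying branched, and they need no obvious wound to do it. A week after 10 Gy, young adult rats have roughly eightfold more dividing microglia. I cannot transfer that number to concussed mice, but I cannot call these cells precursors until I have ruled out Iba1 labeling either.

I will restain both groups for Ki67, NG2 and Iba1. Our CD68 antibody would miss too many microglia. I need optical sections about 0.5 µm apart to distinguish label wrapping a nucleus from a neighbor's process. Anything Iba1+ goes in the microglia/macrophage column. Nonvascular NG2+/Iba1− cells go under presumptive precursors, and I will verify on extra sections that nearly all express PDGFRα.

Then I will tabulate both dividing populations per cubic millimeter, plus each group's Iba1+ share of NG2+/Ki67+ cells. If that share rises after impact, the spreadsheet overstates the fold change. It may prove small, but I have to look.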